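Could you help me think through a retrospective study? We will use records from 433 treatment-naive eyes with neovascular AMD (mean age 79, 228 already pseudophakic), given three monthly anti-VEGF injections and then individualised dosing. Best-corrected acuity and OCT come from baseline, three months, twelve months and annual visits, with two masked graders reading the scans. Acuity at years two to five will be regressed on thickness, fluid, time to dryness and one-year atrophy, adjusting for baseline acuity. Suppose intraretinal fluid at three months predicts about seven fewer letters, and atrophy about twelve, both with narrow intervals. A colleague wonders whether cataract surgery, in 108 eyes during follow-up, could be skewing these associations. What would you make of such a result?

The possible influence of cataract surgery can be bounded from the counts. Of 433 eyes, 205 began with a natural lens, and the 108 operations affect a quarter of the cohort. Surgery in an eye with neovascular AMD might restore roughly five to ten letters, or about one to two and a half averaged over all eyes. That gain biases a coefficient only insofar as it falls unevenly between eyes with and without the retinal finding. Even a substantial imbalance, say 10% against 30% operated, would produce only one or two letters. Producing seven would require a gap of at least 70 percentage points, and twelve is effectively out of reach. Some of the gain also just reverses lens clouding that developed after baseline.

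Surgery is no more likely to explain the result by causing the retinal findings. Operations spread over five years amount to roughly twenty a year and are usually deferred during loading injections. Very few would precede the three-month scan, so postoperative oedema could account for little of the fluid. Most would also follow the one-year atrophy grading and could not have caused it.

Loss to follow-up deserves a look at this age, especially because eyes doing badly often stop attending. However, losing the worst outcomes, like reaching the bottom of the acuity chart, would more probably shrink these differences than create them.

The result would therefore support the straightforward reading: intraretinal fluid at three months and atrophy at one year predict meaningfully worse later vision, beyond what baseline acuity indicates. Cataract surgery probably shifts the estimates by a letter or two at most, which adding lens status at each visit to the model should show. The associations are prognostic and do not establish that more intensive drying would recover the seven letters.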